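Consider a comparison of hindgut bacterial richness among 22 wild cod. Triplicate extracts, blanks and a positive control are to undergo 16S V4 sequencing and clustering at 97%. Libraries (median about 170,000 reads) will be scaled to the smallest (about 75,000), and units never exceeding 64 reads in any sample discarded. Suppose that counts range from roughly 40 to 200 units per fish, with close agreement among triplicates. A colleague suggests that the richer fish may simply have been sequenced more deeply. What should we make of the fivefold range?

The obvious reading is that some cod carry considerably richer hindgut communities than others. The colleague's alternative rests on a real effect, since deeper sequencing picks up more rare organisms and more erroneous sequences. To explain this range, though, the richer fish would need to retain a large advantage in detection after processing, enough to add some 160 units to a base of 40.

The processing leaves little room for that. The median library is only about 2.3 times the size of the smallest, and all are brought to about 75,000 reads before comparison. The filter then removes units that never exceed 64 reads, roughly 0.09% of a scaled library, which strips out the tail of consistently rare units most sensitive to depth. A retained unit could still be scarce in a particular fish, and scaling does not equalise detection quite as exactly as random subsampling does. However, even a unit making up just 0.01% of a community should yield seven or eight reads in the shallowest library and would almost never be missed. Any remaining advantage is confined to units at around one or two reads, which could nudge a count but could not plausibly multiply it by five.

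The triplicates point the same way. Each extract yields its own library with its own read total, so if accidents of sequencing depth governed richness, counts would scatter among extracts of the same fish. Instead, they agree closely, and the large differences lie between fish.

The straightforward reading holds. These cod differ about fivefold in hindgut bacterial richness, from roughly 40 to 200 units as defined by 97% clustering and the abundance filter, and sequencing depth does not account for the spread.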